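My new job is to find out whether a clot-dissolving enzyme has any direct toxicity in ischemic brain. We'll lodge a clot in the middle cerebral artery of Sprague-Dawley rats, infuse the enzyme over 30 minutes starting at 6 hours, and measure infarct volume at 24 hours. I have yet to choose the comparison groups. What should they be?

This treatment does two things at once: it exposes tissue to a substance and it restarts a supply. A late restart may be damaging whatever brings it about, so a control lacking both can't apportion blame. Saline animals will mostly stay blocked. If the enzyme group does worse, I could condemn the molecule for injury caused by returning blood.

I can't assume that staying blocked is the worst drug-free outcome. Spontaneously hypertensive rats released from a snare at 6 hours can have infarcts about half as large again as permanent ones, despite a plateau at 2 to 4 hours. The mechanism remains unproven, other laboratories' results are mixed, and my strain and method differ, so I have to test for it.

I'll track when flow returns in the clot animals, then add a mechanical occlusion series in the same strain: permanent with vehicle, reopened with vehicle, and reopened with enzyme, matching that reflow time. All get measured at 24 hours from onset. The first two should reveal any overshoot, and the last two should show whether the enzyme adds harm.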